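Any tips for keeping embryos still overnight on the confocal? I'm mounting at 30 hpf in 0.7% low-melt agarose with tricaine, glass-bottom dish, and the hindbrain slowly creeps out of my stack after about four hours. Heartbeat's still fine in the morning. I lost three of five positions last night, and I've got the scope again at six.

Most likely the embryo is growing out of position. At 30 hpf the head is still lifting away from the yolk and the body is lengthening, so an embedded tail pushes the head through soft agarose.

Tonight, use 1% low-melt and hold the hindbrain close to the glass as it sets, carrying over as little E3 as possible. Give it ten minutes, cover it with medium, then cut away the agarose behind the yolk so the tail has somewhere to go. Keep tricaine at 0.016 to 0.02% in both gel and bath. The head will still move a little, so add 40 to 50 µm to the stack in the direction it went last night and leave some room in XY. Slightly coarser z steps will offset the extra exposure.

Before mounting, look through last night's movies for two other causes. Growth makes each embryo tilt or shift in its own way. If all five moved together in z, suspect thermal drift, and warm the chamber for an hour and use hardware focus lock if you have it. If an embryo and the debris around it slid as one piece, the agarose is lifting, so start with dry glass and spread the gel to the edge of the well.

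Mount by five if you can, with a couple of spares, and let the dish settle at 28.5°C. Keep the lid on during the run and recenter after about three hours. If you can't go back, use the software's drift tracking, or take three positions with deeper stacks. Fiji's Correct 3D Drift will tidy up the remaining shift, provided the hindbrain stays inside the volume.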